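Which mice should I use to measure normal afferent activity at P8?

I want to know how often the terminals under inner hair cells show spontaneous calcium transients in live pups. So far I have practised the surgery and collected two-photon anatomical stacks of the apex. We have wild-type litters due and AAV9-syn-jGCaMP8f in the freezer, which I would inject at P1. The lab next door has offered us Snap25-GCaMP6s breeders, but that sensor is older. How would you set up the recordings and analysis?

**Best answer:** Take the breeders. With that injection, you may detect only about a tenth as many transients. The likely reason is weak expression: tiny, dim terminals give so few photons that small events sink into noise. Having enough indicator matters more than having the newest one. Normalising to labelled terminals cannot restore lost events, and good immunostaining does not prove adequate live brightness. NeuroD1-Cre with Cre-dependent GCaMP6f would also work.

Once you have pups, proceed like this.

1. Open the apical bone, keeping the membranes sealing the duct intact. Tears enlarge and prolong the supporting-cell waves that synchronise hair cells.
2. Image each field for five minutes or more, covering both sides, since pillar terminals are busier than modiolar ones.
3. Replace frames blurred by breathing so that timing is preserved, correct lateral drift, and interpolate traces over the gaps.
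4. Apply top-hat filtering and Voronoi-Otsu labelling to the mean image. Give each terminal to its nearest hair cell, settling doubtful cases by trace correlation.
5. Compute ΔF/F0 = (F − F0)/F0, with F0 as baseline fluorescence. Keep peaks above twice the trace's standard deviation and wider than 200 ms at half maximum.
6. Divide counts by recording time. For hair cell rates, pool the terminals and merge peaks within one second.

Expect roughly four visible terminals per hair cell in one plane, and one or two pooled transients a minute. If you get several times fewer events, plot rate against brightness and noise to see whether dim terminals look quieter. Report the active fraction of visible terminals along with the recording duration.

Even transgenics can miss events, and transients are not single spikes. The evidence on the viral shortfall is also thin, with expression not separated from indicator or mouse line, so check any vector against transgenic pups. Save your aliquots for large contrasts between identically injected groups, treating those rates as lower bounds.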